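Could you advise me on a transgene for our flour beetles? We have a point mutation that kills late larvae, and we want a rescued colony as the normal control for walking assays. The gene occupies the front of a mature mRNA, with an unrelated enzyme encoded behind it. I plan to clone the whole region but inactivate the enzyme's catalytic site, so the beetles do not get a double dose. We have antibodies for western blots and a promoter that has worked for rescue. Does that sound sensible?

Proteins translated from one message can both be depleted by a mutation assigned to just one of them. Your beetles may therefore already be short of the enzyme, and an inactive copy would leave them short. They could survive and still walk poorly.

My main advice is to leave both reading frames functional, arranged as they are in the genome, behind your proven promoter. Save the inactive version for finding out which defects belong to the enzyme.

Collect several independent batches of wild-type, mutant and rescued larvae before the lethal stage. Divide each enzyme band by its loading control, and express that as a fraction of the wild-type ratio. Remember that a dead enzyme can still give a band.

Inspect every emerging adult, including deformed ones, and compare walking with wild type of the same background. Address your dosage worry directly, using wild-type beetles with zero, one and two copies and matched insertion-site controls.

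This precaution rests on limited evidence from flies. If your blots show that the allele spares the enzyme, single-gene rescue is fine.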